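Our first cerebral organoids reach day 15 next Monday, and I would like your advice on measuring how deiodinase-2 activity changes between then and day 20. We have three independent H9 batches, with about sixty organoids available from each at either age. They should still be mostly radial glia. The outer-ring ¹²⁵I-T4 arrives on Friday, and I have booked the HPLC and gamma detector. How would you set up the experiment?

Most people would add tracer to the wells and collect medium a day later. At these ages, that could read as zero both times even while enzyme activity rises. Precursors may keep the T3 they make, although the mechanism is unsettled, so I would work with broken cells.

At each age, wash three pools per batch and sonicate them in ice-cold phosphate buffer containing EDTA and sucrose. Take your protein aliquot, then supplement with 20 mM dithiothreitol.

Give each 200 µL reaction 50–100 µg protein, about 100,000 cpm of tracer purified that morning, and 1 nM T4 at both ages. Also supply 10 nM unlabeled T3, because these organoids contain deiodinase-3, which could erase your signal. Increase it if labeled T2 appears.

Try one, two, and three hours at 37°C, with buffer blanks, and choose a linear interval that uses under a fifth of the substrate. Extract each reaction in full with two volumes of cold methanol for HPLC.

Multiply the net fraction of counts in T3 by twice the total pmol T4, then divide by mg protein and hours. Average the pools and compare this enzyme capacity between ages within each batch.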